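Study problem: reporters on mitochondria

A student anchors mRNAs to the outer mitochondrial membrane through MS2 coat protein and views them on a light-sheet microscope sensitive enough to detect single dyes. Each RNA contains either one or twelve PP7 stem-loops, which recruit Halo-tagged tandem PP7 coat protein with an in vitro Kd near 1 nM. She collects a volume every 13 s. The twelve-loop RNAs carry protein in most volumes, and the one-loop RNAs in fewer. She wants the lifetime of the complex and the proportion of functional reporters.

**Question 1. Can she obtain the lifetime by following spots from volume to volume?**

No. Inside cells, this protein tends to stay on a loop for just 3 to 4 s, after which the site can be filled again. Most visits fall between her volumes, and consecutive detections will usually be different molecules. Connecting them produces a falsely long lifetime that seems to agree with the Kd. Twelve loops make matters worse, because overlapping visits sustain the signal. The reason for the fast exchange is unknown, and its rate has little support beyond plasma membrane reporters, so she must measure it on mitochondria herself.

**Question 2. How should she measure and validate it?**

She should image one-loop RNAs in a single plane, with about 1 nM ligand and 100 ms exposures. The interval should be at most τ/10, where τ is the mean dwell, so 0.3 s suits a pilot. She then marks on and off states with minimal bridging and fits an exponential to the on-times, allowing for the detection limit and tracks cut short. One-loop spots supply her single-molecule brightness standard. Off-times reflect concentration and labelling and do not directly yield affinity.

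Next she varies laser power and tests a loop with about tenfold weaker binding. If power matters little, the mutant shortens visits, and the RNA remains in the sheet, a lost spot can be read as dissociation.

**Question 3. Which reporters should count as functional?**

Those that receive a qualifying visit should count, since even a good loop is occupied intermittently. In another sample, labelled with about 100 nM ligand, she should take 500 ms protein and 300 ms RNA exposures every 2 s for 5 min. One colocalisation lasting at least 8 s suffices. She reports positive fractions for cells with over 15 RNAs and checks chance overlap with a loopless reporter. Rough expectations are half for one loop and nearly all for twelve, though neither measures occupancy. Because the threshold retains only exp(−8 s/τ) of visits, about a tenth, it must stay out of her lifetime analysis.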